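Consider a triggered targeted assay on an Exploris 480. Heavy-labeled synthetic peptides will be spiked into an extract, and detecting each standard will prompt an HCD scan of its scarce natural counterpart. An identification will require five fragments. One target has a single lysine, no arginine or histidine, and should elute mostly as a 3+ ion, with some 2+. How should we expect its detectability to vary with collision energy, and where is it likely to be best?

A quick answer would put the best normalized collision energy (NCE) near 30, reasoning that five fragments require vigorous fragmentation. That can miss the optimum by about a factor of two. The method for finding it follows from how the signal is made.

1. The trigger determines when a scan occurs. The natural peptide is still isolated and fragmented by HCD, just as in an ordinary targeted assay. Its labeled counterpart fragments in essentially the same way, so it can be used for tuning.
2. Identification needs five informative fragments above the noise. Exclude those shorter than three residues, which are less specific, and rank the rest. The fifth is the limiting one, so define S(E) as its mean intensity at energy E.
3. At very low energy, little precursor breaks. At high energy, long fragments break further. S(E) should therefore rise and then fall, and nothing requires its peak to be at 30.
4. Both ions here have more charges than their one basic residue. Such precursors peak lower as a group on this instrument, possibly because a proton without a basic side chain to hold it promotes cleavage, though higher charge itself may contribute. Even S(E) can peak in the mid-teens, since several specific fragments can already be well formed there.
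5. The count gives a likely direction without fixing a value, so the search must extend well below 20. Infuse the standard and measure each observable charge state from 1+ to 4+ at NCE 4 to 42, in steps of 2. Take five scans per setting in random order.
6. Call the energy with the largest score E*. The gain is G = S(E*)/S(30). It is clear if G is at least 1.5 and a one-sided Welch's test gives p below 0.05. On infusion, expect that for roughly three quarters of precursors with excess charge.

Expect an optimum below 30, measure it separately for the 2+ and 3+ ions, and assign each value to both the heavy and natural forms.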